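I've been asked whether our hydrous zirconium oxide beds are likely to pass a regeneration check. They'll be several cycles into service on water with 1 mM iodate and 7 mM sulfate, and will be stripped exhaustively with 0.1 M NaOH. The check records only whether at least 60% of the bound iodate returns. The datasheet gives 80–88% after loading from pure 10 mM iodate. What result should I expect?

I'd be borrowing a number from a richer, simpler solution than ours, and loading conditions can change how tightly a solute is held. On this oxide they do. Concentrated pure iodate leaves a residue that mostly vanishes with dilute, sulfate-bearing feed, possibly because sulfate blocks the sites responsible. The datasheet therefore probably understates our recovery.

For that to mislead me, though, the difference would have to carry us across the pass mark. The datasheet is already twenty points above it, and our feed should move recovery further up, towards 100%. Nobody is asking for capacity or an exact percentage.

I'll cite the datasheet, predict a pass, and leave the check to run as scheduled, with no extra loading trials.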